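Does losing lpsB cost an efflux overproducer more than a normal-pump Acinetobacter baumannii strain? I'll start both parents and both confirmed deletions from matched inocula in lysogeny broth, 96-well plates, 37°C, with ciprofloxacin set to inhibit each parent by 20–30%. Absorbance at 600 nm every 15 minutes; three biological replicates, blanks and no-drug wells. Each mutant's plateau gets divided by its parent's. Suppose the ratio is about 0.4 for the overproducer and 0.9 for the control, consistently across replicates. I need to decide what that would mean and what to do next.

My first thought is that absorbance measures scattering, and both a truncated lipooligosaccharide core and ciprofloxacin can alter cell shape or clumping. To turn 0.9 into 0.4, though, that would have to more than halve the signal per unit biomass in just one mutant. Both mutants share the deletion, both parents are similarly inhibited, and absorbance tracks biomass reasonably well through moderate shape changes. I doubt morphology explains a gap this large.

I also wonder whether the cost needs the drug. The overproducer presumably receives more ciprofloxacin, so a leakier envelope or impaired pumping would expose it to more. Alternatively, excess pump could itself burden a defective envelope. Either is a real cost, and the no-drug wells will separate them.

I would conclude that losing lpsB costs the overproducer more under these conditions, about 60% of its yield against 10%. Next I would calculate the same ratios without drug. Values near one would point to compromised resistance, calling for ciprofloxacin dose-response and accumulation measurements, while a persisting gap would point to a burden of overproduction itself. I would then complement lpsB and inactivate the pump to confirm that the effect depends on both.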